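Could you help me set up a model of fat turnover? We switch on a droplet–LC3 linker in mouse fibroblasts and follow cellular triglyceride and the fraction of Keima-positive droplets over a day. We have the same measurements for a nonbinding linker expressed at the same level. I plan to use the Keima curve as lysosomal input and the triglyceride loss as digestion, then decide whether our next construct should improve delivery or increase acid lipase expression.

Check both inputs before fitting, because together they could wrongly suggest poor delivery and efficient digestion. Lipid-filled lysosomes can lose acidity, which hides droplets from Keima and slows acid lipase. They can also release triglyceride, which your model would count as digested.

First, remeasure lysosomal content for each linker and time point. Classify lipid-stained droplets by three-dimensional LAMP1 enclosure. Using the 99th percentile of neutralized ratios as the threshold, obtain positive rates for enclosed (s), free (b) and all (p) droplets. Fit to (p − b)/(s − b), or to direct enclosure when s and b converge. Treat this as a standing pool.

Second, measure triglyceride in both cells and serum-free medium over about six hours, together with surface LAMP1. If secretion rises, add an export term and check that TRPML1 or SYT7 knockout removes the increase.

Third, estimate pH around enclosed droplets against clamps spanning 4.5–7.5, since a single acid clamp misses the problem. Evidence for this behavior is largely from engineered cell lines, but if your lysosomes are weakly acidic, extra lipase may help little.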